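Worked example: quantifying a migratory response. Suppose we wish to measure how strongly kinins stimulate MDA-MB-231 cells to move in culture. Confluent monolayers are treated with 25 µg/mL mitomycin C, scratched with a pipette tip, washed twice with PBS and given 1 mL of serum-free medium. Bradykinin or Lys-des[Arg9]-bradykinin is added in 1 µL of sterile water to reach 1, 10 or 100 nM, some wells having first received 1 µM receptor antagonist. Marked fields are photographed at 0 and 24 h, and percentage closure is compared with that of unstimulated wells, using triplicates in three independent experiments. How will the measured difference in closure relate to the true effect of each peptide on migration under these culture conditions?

The comparison wells are unstimulated, so they may lack the 1 µL of water that carries the peptide. Could that water affect closure? Adding 1 µL to 1 mL dilutes the medium by 0.1%, lowering osmolality by roughly 0.3 mOsm/kg out of about 300. This is less than ordinary evaporation changes it during a day's incubation, and water brings no solvent activity of its own. It cannot produce or mask a measurable response.

Mitomycin C suppresses division in all wells, washing removes loose cells, and photographing marked fields relates each wound to its own starting area. The difference in closure is therefore a fair estimate of each peptide's effect on migration under these conditions, within experimental scatter.

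For each dose, we average the triplicates, subtract the unstimulated mean from the same experiment, and report the mean difference in percentage points with its confidence interval, taking n as three. Loss of the response with the matching antagonist would support action through B2 receptors for bradykinin and B1 receptors for Lys-des[Arg9]-bradykinin.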